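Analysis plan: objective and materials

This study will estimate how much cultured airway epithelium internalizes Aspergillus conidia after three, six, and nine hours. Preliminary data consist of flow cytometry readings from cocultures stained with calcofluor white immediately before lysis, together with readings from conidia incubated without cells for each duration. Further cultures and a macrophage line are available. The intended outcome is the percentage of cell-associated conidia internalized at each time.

Conidia cultured with epithelial cells can stain weakly with calcofluor while remaining extracellular. Cell-free controls do not reproduce this state, so gates or corrections derived from them can indicate almost complete uptake when there is almost none. Arrested germination is a likely but unproven explanation. Our primary measurement will therefore be position relative to the host membrane.

1. We will label all conidia before adding them to cells. Calcofluor is acceptable for this purpose because it will only locate them. Serum, which affects staining, will be held constant.
2. At every time point, we will wash and fix the cultures, then apply fluorescent wheat germ agglutinin for 30 minutes at 5 µg/mL.
3. Confocal z-stacks will cover the full height of the cells, since single planes can confuse overlying conidia with internal ones.
4. Conidia lying entirely within the cell boundary in orthogonal views will be scored as internal. Other attached conidia will be scored as surface-bound.
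5. Each of three independent experiments will contribute three wells per time point, with 100–200 cell-associated conidia scored per well.
6. The outcome will be 100 × internal / (internal + surface-bound). It will not be presented as a share of the inoculum.

Macrophages will serve as the positive control and should reach roughly 70% or more in an hour. Any uptake inhibitor will first be tested on conidia alone with FUN-1, because agents such as cytochalasin D can suppress the fungus directly.

Evidence for the staining error comes from a narrow range of cells and isolates, and its size may depend on gating. We will therefore assess flow cytometry in parallel wells. It will be accepted as a measure of uptake only if populations separate, visibly external conidia in coculture stain brightly, and estimates agree with the stacks, including at an early time with negligible entry.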